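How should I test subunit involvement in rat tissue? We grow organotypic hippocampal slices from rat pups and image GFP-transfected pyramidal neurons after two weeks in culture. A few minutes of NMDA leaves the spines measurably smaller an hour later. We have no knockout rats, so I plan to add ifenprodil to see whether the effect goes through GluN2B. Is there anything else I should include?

Make conantokin-G your main treatment. In acute mouse slices, shrinkage depends on agonist binding to GluN2B and proceeds without ion flow. Ro 25-6981 consequently spares it even when about half the receptor current is lost. Ifenprodil occupies the same allosteric site, so a negative result could send you after the wrong subunit. Conantokin-G competes at the glutamate site itself.

Start with 2 µM, give it 40 minutes before you begin recording, and leave it on. Compare baseline-normalized spine fluorescence with vehicle 50–60 minutes after NMDA, using pups as replicates. Substantial protection supports GluN2B involvement, though the peptide also inhibits mixed GluN2A/GluN2B receptors and its selectivity is not settled.

These conditions suit acute slices from juvenile mice and need verifying in rat cultures. Include D-APV, which should prevent shrinkage, and MK-801, which should spare it. If MK-801 prevents it, your cultures probably need ion flow, and ifenprodil may be informative after all. If the peptide does nothing, check that it inhibits isolated NMDA receptor responses before interpreting that result.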